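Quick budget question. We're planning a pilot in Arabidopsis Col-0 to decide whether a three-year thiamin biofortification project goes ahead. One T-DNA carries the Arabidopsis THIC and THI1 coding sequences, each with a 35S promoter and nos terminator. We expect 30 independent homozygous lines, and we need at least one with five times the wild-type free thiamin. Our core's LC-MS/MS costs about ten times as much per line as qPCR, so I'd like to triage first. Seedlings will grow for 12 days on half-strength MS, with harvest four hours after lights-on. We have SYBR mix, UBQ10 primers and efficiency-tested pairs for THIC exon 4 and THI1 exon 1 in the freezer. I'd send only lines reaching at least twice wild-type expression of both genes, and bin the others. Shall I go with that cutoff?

The cutoff is only safe if a line with five times the thiamin would reliably show twice the transcript of both genes. Your primers are efficiency-tested, UBQ10 is a reasonable reference, and a fixed harvest time controls for the daily rhythm in expression. Assuming both amplicons lie in coding sequence, they will detect the transgenes, but they will also count the native transcripts.

That matters because of how a successful seedling responds. As it makes more thiamin, its thiamin diphosphate is likely to rise. This binds the riboswitch in the 3′ untranslated region of native THIC RNA and shifts processing towards an unstable form. Your transgene, with its nos terminator, escapes that control. The exon 4 signal is therefore the sum of an added transcript and a native one that can fall as the construct works. For illustration, a transgene supplying 1.5 times the wild-type amount, with the native transcript reduced to 0.3, would read as 1.8 and be binned.

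THI1 offers no reassurance, because it is already strongly expressed in green tissue in the light, and a useful contribution from 35S might not double the total. Strong lines may clear both thresholds anyway, but nothing you have links either threshold to free thiamin, which also depends on precursor supply, enzyme activity and phosphorylation.

Transgene-specific primers would remove the native signal, but would still leave you with an uncalibrated cutoff. The saving is also modest. Running qPCR on all 30 lines costs as much as three LC-MS/MS samples, so if ten passed, say, you would save the price of 17 samples. Against that, discarding your only fivefold line could wrongly end a three-year project.

Skip the cutoff and send all 30 lines for LC-MS/MS, with wild type grown and harvested alongside. I cannot say that the triage would lose your best line, but I am confident that the saving does not justify the risk.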